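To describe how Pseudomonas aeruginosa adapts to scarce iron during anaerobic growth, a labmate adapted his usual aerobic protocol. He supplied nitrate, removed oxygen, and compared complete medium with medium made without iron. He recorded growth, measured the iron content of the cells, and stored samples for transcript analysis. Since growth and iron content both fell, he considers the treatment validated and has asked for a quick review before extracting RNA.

Neither measurement shows that the cells mounted a starvation response. Omission works in air, but under nitrate respiration it tends to arrest growth and leave PrrF and pvdS almost unchanged. Expect far stronger induction, with better growth, when iron is supplied and then restricted by the Fe(II)-binding protein calprotectin. One unconfirmed explanation is that some iron remains obtainable.

He should repeat the comparison with metal-replete precultures and medium, including 5 µM Fe(II) and the 1 mm-scale calcium supplement the protein needs, specifically 1 mM. Half the cultures receive 10 µM calprotectin and half receive its buffer. They should start at OD600 0.05 in sealed, deoxygenated, acid-washed glass and spend about 8 hours at 37°C.

The evidence is narrow and laboratories disagree, so he needs his own validation. That means ongoing growth with elevated PrrF, feoB, and phuR, plus nirS or hemN above aerobic levels to confirm anaerobiosis. Total cellular iron may barely fall even when the treatment works. Measuring znuA and mntH2 will help reveal whether zinc or manganese shortage contributes.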